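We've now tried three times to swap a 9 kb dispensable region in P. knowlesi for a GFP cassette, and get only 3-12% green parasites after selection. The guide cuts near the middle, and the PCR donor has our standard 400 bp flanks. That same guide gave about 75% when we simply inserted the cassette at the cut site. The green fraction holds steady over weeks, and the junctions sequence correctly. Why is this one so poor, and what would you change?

The likeliest problem is that 400 bp arms are too short for this distance from the cut. They are ample beside the break, but here each broken end is about 4.5 kb from its matching flank, so the parasite must resect a long way before it can use the donor. Your 75% insertion shows that the guide works, while the stable green fraction and correct junctions argue against a fitness cost or faulty design.

I'd make these changes, in this order:

- Keep your guide and lengthen both arms to 800 to 1,000 bp. That could bring you to roughly half green, though loci may differ, so measure the fraction before cloning. Keep the PCR donor to about 6 kb or less, and allow two to three weeks for recovery.
- If the fraction stays low, use two guides, each cutting just inside one deletion boundary, ideally within about 100 bp of its arm. Make sure neither site survives in the donor. Put both on one plasmid if you can, so selected parasites get both.

You may not need another transfection, though. Sort the green cells from your best culture and clone them, or clone directly by limiting dilution. At 12%, 40 clones should include about five green ones. Confirm both junctions and the loss of internal amplicons, with parental DNA as the positive control, then remove any remaining Cas9 plasmid by negative selection if yours allows it.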